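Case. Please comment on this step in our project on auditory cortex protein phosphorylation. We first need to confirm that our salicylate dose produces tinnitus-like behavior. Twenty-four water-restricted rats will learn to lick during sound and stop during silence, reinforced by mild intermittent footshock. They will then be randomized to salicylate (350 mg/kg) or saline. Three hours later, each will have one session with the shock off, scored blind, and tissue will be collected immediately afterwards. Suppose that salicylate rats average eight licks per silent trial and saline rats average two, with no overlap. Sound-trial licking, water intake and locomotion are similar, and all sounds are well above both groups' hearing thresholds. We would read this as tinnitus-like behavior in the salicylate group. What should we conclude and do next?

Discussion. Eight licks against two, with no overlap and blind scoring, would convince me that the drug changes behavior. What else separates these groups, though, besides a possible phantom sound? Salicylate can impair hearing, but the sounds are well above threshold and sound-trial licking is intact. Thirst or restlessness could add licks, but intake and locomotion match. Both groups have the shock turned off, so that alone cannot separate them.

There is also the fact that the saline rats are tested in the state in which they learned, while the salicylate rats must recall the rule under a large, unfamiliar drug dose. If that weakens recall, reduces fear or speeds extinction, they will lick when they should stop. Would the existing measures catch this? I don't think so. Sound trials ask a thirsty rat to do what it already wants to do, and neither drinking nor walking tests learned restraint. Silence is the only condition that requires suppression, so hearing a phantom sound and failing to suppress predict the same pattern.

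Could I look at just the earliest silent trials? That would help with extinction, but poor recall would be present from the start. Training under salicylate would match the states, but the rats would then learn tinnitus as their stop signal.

Before adding anything, though, I should ask what this step has to establish. The stated aim is to confirm that a salicylate dose produces tinnitus-like behavior, and that label describes how the group responds without claiming proof of what the rats perceive. High-dose salicylate is a textbook cause of tinnitus, and more licking in silence is the result predicted in advance. Poor recall remains logically possible, but nothing observed points specifically to it, and normal sound-trial licking, drinking and movement argue against broad impairment. It does not justify another cohort for a dose check.

Nor do the two licks per trial in the saline group trouble me. Some loosening of suppression is expected without shock, which would matter if the rats were judged against their training baseline or tested repeatedly. Here each rat has one session and is compared with concurrent, randomized controls under the same conditions. Removing the shock cannot by itself produce a fourfold difference with no overlap. Its absence also means that salicylate's analgesia has no punishment to blunt.

I would conclude, with good confidence at the group level, that 350 mg/kg salicylate produces tinnitus-like behavior at three hours. Collect the auditory cortex immediately after the session and proceed with the phosphorylation comparison as planned.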